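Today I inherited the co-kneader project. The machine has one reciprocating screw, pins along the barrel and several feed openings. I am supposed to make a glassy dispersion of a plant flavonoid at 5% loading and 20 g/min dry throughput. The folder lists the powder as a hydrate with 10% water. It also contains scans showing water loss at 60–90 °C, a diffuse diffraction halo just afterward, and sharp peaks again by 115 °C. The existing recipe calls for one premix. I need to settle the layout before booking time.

That halo is what I want to catch, because the powder should dissolve most easily while it has no lattice. With a premix, it could be crystalline again by the time the polymer flows. I therefore need the melt ready before the water leaves.

I'll melt polymer and plasticizer in the first section, cool them to a measured 80 °C, and keep the rest of the barrel there. The hydrate gets its own feeder, at an opening directly ahead of the most intensive pinned section. Any stretch of plain conveying would give it time to recrystallize.

I need 19 g/min of carrier and 20 × 0.05 / 0.90 = 1.11 g/min of powder, kept fully hydrated. I'll choose the plasticizer level for about 1,000–10,000 Pa·s without counting on the released water.

I'm borrowing from a single twin-screw formulation, so I can't assume success. A matching anhydrous run and polarized light microscopy will tell me whether I gain anything. If crystals survive, I'll increase mixing or cut the loading first. Drying needs, dissolution and aging remain open questions.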